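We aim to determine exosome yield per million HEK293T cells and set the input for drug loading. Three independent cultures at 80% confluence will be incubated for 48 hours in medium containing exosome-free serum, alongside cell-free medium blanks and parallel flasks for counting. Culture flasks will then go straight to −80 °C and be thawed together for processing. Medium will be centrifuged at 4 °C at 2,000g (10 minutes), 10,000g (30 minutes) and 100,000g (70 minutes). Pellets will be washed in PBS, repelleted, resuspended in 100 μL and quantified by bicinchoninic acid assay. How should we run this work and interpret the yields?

The step to look at is putting the culture flasks straight into the freezer, because the cells are still in them. Freezing and thawing without cryoprotectant will rupture most of those cells into the medium you intend to harvest, releasing organelle fragments, resealed membrane vesicles, intracellular vesicles and protein complexes. The 2,000g and 10,000g spins will remove large debris, but much of the small material, including microsomes and ribosomes, will pellet at 100,000g and pellet again after washing. The bicinchoninic acid assay will count all of it as exosome protein.

The likely error is large. As a rough estimate, a million cells contain 100–300 μg of protein, while their secreted small vesicles amount to around a microgram or a few at most. Carrying over just 1% of cellular protein could rival the true yield, and you could easily carry over more.

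Your controls won't cancel this. The blanks account for residual serum material but contain no cells to lyse, and the counting flasks only supply the denominator. All three cultures would suffer the same artefact, so they could agree well and still be wrong. Particle sizing or CD63 staining would not rescue the result, since lysis also releases similarly sized, marker-positive membranes.

As written, you would get an inflated yield and load your drug into a mixture probably dominated by cell debris. Instead, collect the medium from live cultures at 48 hours, run the 2,000g and 10,000g spins immediately, ideally after a gentle 300g spin because HEK293T cells detach easily, and freeze only the cleared supernatant. Treat the blanks identically, and record cell number and viability at harvest. After ultracentrifugation and washing, report blank-subtracted protein per million viable cells as small extracellular vesicle protein, checking particle counts, vesicle markers and calnexin depletion before setting the loading input. If any flasks have already been frozen with cells, repeat those cultures.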